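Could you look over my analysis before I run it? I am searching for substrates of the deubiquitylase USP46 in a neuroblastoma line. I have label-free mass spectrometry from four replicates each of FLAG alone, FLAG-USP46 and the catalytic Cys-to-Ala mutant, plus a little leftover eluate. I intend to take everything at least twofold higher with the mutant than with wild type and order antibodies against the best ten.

Change the selection rule before ordering anything. Your filter assumes that the mutant traps substrates, but an alanine mutant can hold free ubiquitin and lose a substrate that wild type binds.

1. Compare wild type with FLAG alone, then the mutant with FLAG alone. Keep hits from either test, starting at twofold enrichment and a 5% false discovery rate.
2. Label each hit with its log2(mutant/wild type), normalised to bait abundance. Positive values suggest trapping, and negative values suggest a need for an intact or empty active site. No value disqualifies a hit.
3. Blot your leftover eluates for ubiquitin, retaining the 8–17 kDa region. Strong mono- or di-ubiquitin bands confined to the mutant suggest that it is plugged. In that case, buy antibodies first for proteins consistently recovered only by wild type.
4. Confirm binding by reciprocal and endogenous immunoprecipitation, then test deubiquitylation with recombinant enzyme.

The evidence for this loss of binding is thin and plugging is an inference. Your mutant may trap perfectly well, which is why both lists stay.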